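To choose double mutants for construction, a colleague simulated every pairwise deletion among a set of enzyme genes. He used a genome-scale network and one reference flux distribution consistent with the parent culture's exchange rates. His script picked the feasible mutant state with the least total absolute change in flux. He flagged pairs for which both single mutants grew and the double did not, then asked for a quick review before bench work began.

The shortlist should be recomputed. This objective, linear MOMA, weights reactions according to how they happen to be written. Multiplying one reaction's coefficients by θ divides its flux by θ, changing which detours look cheapest. Growth can move in either direction, and the discrepancies build up with multiple deletions, so many lethal pairs could be artifacts. Minimization of Metabolites Balance avoids this by using turnover, in which θ cancels.

1. Replace each reversible reaction with two nonnegative ones, in the matrix S and the reference w.
2. Write each intracellular metabolite's turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Retain cofactors, since they help constrain the answer.
3. Minimize Σₘ(pₘ + nₘ), with tₘ(v) − pₘ + nₘ = tₘ(w) and pₘ, nₘ ≥ 0. Impose Sv = 0, the flux bounds, and zero flux in disabled reactions.
4. Fix that optimum and minimize Σ|vᵢ − wᵢ|/|wᵢ| over reactions with nonzero reference flux. This serves only to break ties, because it overlooks new routes and flux magnitudes.
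5. Record the biomass flux as growth.

To verify the script, multiply several reactions by arbitrary positive factors and divide their bounds and reference fluxes accordingly. Neither growth nor optimal distance should move. If opposing fluxes are inflating turnover, exclude them with binary direction variables. Find the lowest and highest growth at the optimal distance to see whether each call is unique. Then try other equally well-fitting references, since exchange rates seldom settle internal fluxes, and add carbon-13 constraints if any exist.

He should run growth-maximizing flux balance analysis alongside. The turnover approach may find more interactions at the price of more false alarms, and both will probably miss most. Support for its accuracy is limited, so he should include a few established pairs as a check.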